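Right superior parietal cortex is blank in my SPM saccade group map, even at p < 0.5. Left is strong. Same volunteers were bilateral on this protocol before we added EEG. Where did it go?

My best bet is that it has been masked out. Even noise should leave some voxels at p < 0.5. SPM drops voxels below 80% of the global signal, and the group analysis keeps only those present in everyone, so one volunteer can make the hole.

Open the second-level mask.nii at that location, then use Check Reg on the first-level masks and mean EPIs.

- If the EPI is dim but the brain is visible, suspect RF shading from the EEG leads, especially where they bundle. Lower the first-level masking threshold from 0.8 to about 0.2, supply an explicit brain mask, and re-estimate both levels. Alternatively, multiply each volunteer's normalised, smoothed volumes voxelwise by G / M before refitting, where M is their mean image and G the group average, guarding against near-zero M. This won't fix dimming shared by everyone. Either way, confirm the new masks cover the region and check whether effect estimates track attenuation, 1 − M / G, which would suggest lingering artefact.
- If the top of the brain is cut off, the cap or padding may have shifted the head relative to the slices. Omit those volunteers for this region and adjust coverage next time.
- If the group mask is intact, the region was analysed. Turn off any contrast masking and extent threshold, then inspect the individual contrast values for negative effects or outliers.

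Compare temporal SNR there with the left side and your pre-EEG scans, since restoring voxels won't restore lost sensitivity. If it is much worse, scan a phantom with and without the cap and try another manufacturer-approved cable route. Don't interpret the asymmetry as lateralisation in the meantime.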